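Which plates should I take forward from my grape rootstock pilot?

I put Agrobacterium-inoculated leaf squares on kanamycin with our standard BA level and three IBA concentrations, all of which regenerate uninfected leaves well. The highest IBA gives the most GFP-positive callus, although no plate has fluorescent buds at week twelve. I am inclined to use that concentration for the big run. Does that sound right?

Picking by glowing callus could commit you to a medium that never makes transgenic shoots. Transformed tissue under selection may require a different auxin altogether. Repeat the pilot with IAA beside IBA, each at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L, using about 150 inoculated explants per treatment on kanamycin. Don't switch hormones between preculture and shoot formation, and judge by independent GFP-positive shoots per explant. If material is tight, bracket 0.4 mg/L IAA with 2.5 mg/L BA. That optimum is uncertain, so test it in your rootstock.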